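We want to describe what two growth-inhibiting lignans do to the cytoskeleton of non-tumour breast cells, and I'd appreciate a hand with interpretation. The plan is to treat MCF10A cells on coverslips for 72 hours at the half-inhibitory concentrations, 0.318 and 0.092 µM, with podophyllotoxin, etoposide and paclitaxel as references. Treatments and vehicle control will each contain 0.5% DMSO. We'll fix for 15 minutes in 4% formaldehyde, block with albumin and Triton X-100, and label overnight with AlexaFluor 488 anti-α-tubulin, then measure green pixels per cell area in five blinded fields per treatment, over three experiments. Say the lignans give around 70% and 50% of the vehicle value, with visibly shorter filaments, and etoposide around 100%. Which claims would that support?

The first consideration is what separates treated cells from controls apart from the compounds. DMSO can promote tubulin assembly, but chiefly at concentrations of several percent or more. At 0.5% any effect should be small, and every coverslip receives the same exposure. It would fail to cancel only if it interacted strongly with the lignans, and an interaction large enough to produce a 30–50% loss is unlikely.

Cell state does not cancel automatically. After 72 hours, growth-inhibited cultures are sparser, their cells may be larger, and rounded mitotic or dying cells may have washed away. Spreading alone could lower green pixels per area, although cells would need to be roughly 1.4 to 2 times larger, with no extra microtubules, to explain these values. Such enlargement is possible, but etoposide also arrests and tends to enlarge cells, and it leaves the value unchanged. Spreading would also not readily explain shorter filaments.

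Formaldehyde fixation before permeabilisation retains soluble tubulin as well as polymer, so the signal is not a direct measure of polymer mass. Diffuse staining above the threshold would tend to understate filament loss, while reduced tubulin synthesis following depolymerisation could add to the decline. This limits the numerical interpretation without overturning the morphology.

The results would therefore support the claim that both lignans disrupt the microtubule network of the MCF10A cells remaining attached, reducing tubulin-positive coverage by about 30% and 50%. The etoposide result argues that this is not a general consequence of growth inhibition. Resemblance to podophyllotoxin, rather than to paclitaxel bundling, would further support a destabilising action. The second lignan could be described as having the larger effect at its own half-inhibitory concentration. Direct tubulin binding, an exact percentage of depolymerisation, disruption as the cause of growth inhibition, and effects on other cytoskeletal systems would each need separate evidence.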